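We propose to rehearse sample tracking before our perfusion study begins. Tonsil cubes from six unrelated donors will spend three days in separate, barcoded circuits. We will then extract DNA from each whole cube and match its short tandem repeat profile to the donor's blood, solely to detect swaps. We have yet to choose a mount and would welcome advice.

This plan puts loosely held cells under flow, which tends to carry them away. That is probably why tonsil loses lymphocytes between the usual collagen sponges, where it also survives less well. A study of viability or CAR T killing would call for embedding in 0.5% agarose.

For such losses to mislead, however, the answer must depend on how many cells remain, or which kinds. Yours depends only on whose they are. Departing lymphocytes and remaining stroma carry the same profile, and typing needs only about a nanogram of DNA. Cells may well escape, but the match will be unchanged. Use the ordinary sponge sandwich and type the cubes as proposed.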